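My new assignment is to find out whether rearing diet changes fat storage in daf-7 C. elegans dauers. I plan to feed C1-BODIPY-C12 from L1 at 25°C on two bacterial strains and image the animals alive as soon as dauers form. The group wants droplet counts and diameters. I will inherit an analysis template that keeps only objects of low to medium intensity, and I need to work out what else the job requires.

The template's upper limit is my main concern. It presumably treats bright objects as gut granules, yet in fresh daf-2 dauers given this dye from L1 at 25°C, they are largely lipid droplets. The same limit could cost me real droplets here.

I cannot simply transfer that identity to daf-7. Stage may be why those dauers label as they do, but genotype and protocol are also candidates. Keeping the bright objects is my starting point, and I need a daf-7; glo-4 strain to test it, because glo-4 animals lack gut granules.

I will raise both strains on each diet, with dye present while they still eat, and image equally aged dauers under identical settings. If the bright pattern carries over to the double mutant, granules account for little of it. If it vanishes, I will treat those objects as granules. Comparing sizes and distribution with Oil Red O in fixed siblings would give a quicker, less direct answer meanwhile.

I will lift the intensity limit and start the cross now.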